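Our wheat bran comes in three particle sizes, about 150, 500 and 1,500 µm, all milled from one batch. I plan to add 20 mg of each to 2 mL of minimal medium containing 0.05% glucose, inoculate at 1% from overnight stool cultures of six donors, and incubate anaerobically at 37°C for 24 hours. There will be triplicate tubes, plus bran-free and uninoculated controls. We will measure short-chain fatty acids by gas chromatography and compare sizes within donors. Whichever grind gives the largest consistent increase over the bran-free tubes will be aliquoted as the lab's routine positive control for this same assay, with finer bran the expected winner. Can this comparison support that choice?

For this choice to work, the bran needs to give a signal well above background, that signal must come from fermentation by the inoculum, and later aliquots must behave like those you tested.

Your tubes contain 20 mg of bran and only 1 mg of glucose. The glucose, about 2.8 mM, should give roughly 5 mM of acids. A quarter of the bran is five times that mass, so fermenting it could add something like 25 mM at a similar yield. That leaves ample room above background. Bran-free tubes account for glucose and inoculum carryover, while uninoculated tubes reveal acids arising without the stool community.

The remaining question is whether you need to know why a grind wins. Finer bran might expose more nutrients or differ in composition. Particles might also stimulate fermentation physically, although reports on that are mixed and you would need to check it before claiming a mechanism. Your positive control, however, will be the same material at the same mass, in the same medium for the same time. Whatever raises its yield in this comparison will accompany it into routine use.

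Coarse flakes may be harder to portion evenly, but your triplicates sample that variation, and comparing within six donors shows whether the advantage holds across communities. If two grinds tie well above background, either will serve.

Yes, the comparison supports your choice. Run it as planned and aliquot the grind with the largest consistent increase.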